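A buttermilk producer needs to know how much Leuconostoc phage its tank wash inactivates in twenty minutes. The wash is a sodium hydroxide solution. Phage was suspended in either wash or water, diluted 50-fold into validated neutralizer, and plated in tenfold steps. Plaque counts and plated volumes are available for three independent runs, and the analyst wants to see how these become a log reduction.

First establish whether a lost plaque represents an inactivated phage, because the whole calculation rests on that link.

Let the control contain T infectious phages per mL, and let a fraction s survive treatment. If survivors travel in groups of k, each group makes one plaque. Plating v mL at dilution d, after the 50-fold neutralization, gives an expected count of

P = (sT ÷ k) × v × d ÷ 50.

The measured titer is therefore M = 50P ÷ (vd) = sT ÷ k, and

log₁₀(T ÷ M) = −log₁₀(s) + log₁₀(k).

The first term on the right is true inactivation, and the second is false credit from grouping. That second term matters with polymeric biguanide (PHMB), which can aggregate intact phages even when the neutralizer is valid. There, one must compare titers across times and dilutions for erratic swings before reporting anything.

Here the agent is sodium hydroxide, which destroys phage particles and gives orderly survival curves. We can take k = 1, so the extra term vanishes. Calculate M from a countable dilution, obtain T likewise from the water control, and report the mean and spread of log₁₀(T ÷ M) across runs.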